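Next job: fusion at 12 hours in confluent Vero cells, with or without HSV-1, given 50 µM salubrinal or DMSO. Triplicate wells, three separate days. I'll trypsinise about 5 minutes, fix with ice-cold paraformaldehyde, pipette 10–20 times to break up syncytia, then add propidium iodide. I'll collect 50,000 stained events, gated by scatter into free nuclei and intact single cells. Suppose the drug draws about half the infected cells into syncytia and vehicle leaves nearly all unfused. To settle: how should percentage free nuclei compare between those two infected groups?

The assay depends on syncytia being much more fragile than single cells. A syncytium is a large sheet of cytoplasm holding many nuclei, and lifting and pipetting it tears it apart, whereas a small, rounded, unfused cell usually survives. Propidium iodide marks the events containing DNA, and scatter separates small free nuclei from larger intact cells. Each fused cell can therefore contribute one free nucleus, while each unfused cell contributes one intact event.

Could the harvest itself distort the comparison? Some unfused cells will rupture, but five minutes of trypsin and 10–20 pipette strokes are mild treatment for single Vero cells, which are still largely intact 12 hours into infection. Both infected groups get the same handling, so this should mainly add a shared background. The uninfected wells will also show whether salubrinal alone makes cells fragile.

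In the other direction, some syncytial fragments may hold together, especially after fixation, and their nuclei will be missed. That lowers the drug group's value. To erase the difference, however, nearly all the syncytial nuclei would have to stay trapped. As a rough illustration, suppose that 5% of unfused cells rupture and only half the syncytial nuclei are released. Of 100 starting cells, the drug group would give about 28 free nuclei and 47 intact cells, or roughly 37% free nuclei, against about 5% for vehicle. Even such inefficient release leaves a wide gap, and 50,000 events per sample make counting error negligible.

The percentage of free nuclei should be clearly higher in infected cells given salubrinal, probably several times the vehicle value. Expect some tens of percent, approaching half if release is efficient, while infected DMSO wells stay near the low uninfected background. Average the triplicates and compare the groups across the three days.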